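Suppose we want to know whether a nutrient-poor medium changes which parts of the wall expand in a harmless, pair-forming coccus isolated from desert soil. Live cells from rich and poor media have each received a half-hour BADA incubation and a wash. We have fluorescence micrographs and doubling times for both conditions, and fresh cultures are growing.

Signal requires probe incorporation, so darkness cannot establish zero growth. In live *Deinococcus radiodurans*, this pulse labels the periphery while growing septa remain essentially blank. Whether our isolate behaves likewise must be checked with Nile Red in both media.

If it does, a cell's membrane perimeter P comprises unlabeled length U and green length G, so G = P − U. If the label stays put, these regions remain distinguishable. After one dye-free doubling, measure U′ and G′ around stage-matched daughter pairs, excluding new septa. It follows that U′ − U measures septum-derived expansion and G′ − G measures peripheral expansion.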